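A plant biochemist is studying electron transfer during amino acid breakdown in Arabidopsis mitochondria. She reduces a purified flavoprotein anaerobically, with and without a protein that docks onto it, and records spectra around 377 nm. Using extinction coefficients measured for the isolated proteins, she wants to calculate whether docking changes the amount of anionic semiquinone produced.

After accounting for other absorbers, radical concentration c gives ΔA = Δεcl, where Δε is the semiquinone-minus-oxidized coefficient and l is path length. If a bound fraction f loses δ from its coefficient, ΔA = (Δε − fδ)cl. Free-protein references therefore return c(1 − fδ/Δε), which can fall while c rises.

Evidence for such losses is thin, so measure fδ. Mix preformed semiquinone with partner and divide the shortfall from the dilution-corrected summed spectra by cl, confirming unchanged c by electron paramagnetic resonance (EPR). Obtain reaction yields with and without partner from nonsaturating EPR double integrals calibrated against spin standards.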